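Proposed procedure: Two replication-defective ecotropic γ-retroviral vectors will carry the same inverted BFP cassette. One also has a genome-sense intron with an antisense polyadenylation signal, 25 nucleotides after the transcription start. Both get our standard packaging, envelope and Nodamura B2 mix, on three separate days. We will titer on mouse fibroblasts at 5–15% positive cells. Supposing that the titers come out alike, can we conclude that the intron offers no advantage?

Comments: Assay saturation could flatten a difference, but not at 5–15% positive cells.

The weakness is that the shared background already treats the problem that the tested change is meant to solve. An ingredient can be identical in two arms and still bias them, helping where the problem persists and merely imposing its costs where the problem is gone.

In the plain vector, opposing transcripts form double-stranded RNA, and B2 partly restores titer. In the other, the intron keeps that RNA from forming, and B2 pushes titer down. Interference with genome packaging is a possible explanation, but is not established. Both effects shrink the intron's apparent advantage, so a tie could persuade you to discard the better design.

The intron vector should be made without B2 by default, and judged that way. Amend the procedure as follows:

1. Prepare each vector with and without B2, balancing DNA with empty plasmid, in at least three paired preparations.
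2. Compare the two B2-free arms to measure what the intron does.
3. Choose a production method by comparing the intron alone against the plain vector with B2. The intron alone should win.
4. If it does not, check for competing splice sites flanking the packaging signal before rejecting the insert.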